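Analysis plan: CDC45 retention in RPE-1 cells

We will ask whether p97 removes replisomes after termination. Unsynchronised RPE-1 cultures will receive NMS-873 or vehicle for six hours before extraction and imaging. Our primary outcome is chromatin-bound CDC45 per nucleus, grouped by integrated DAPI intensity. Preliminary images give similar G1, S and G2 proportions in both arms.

Interpretation will depend on whether cells advance during treatment. Similar proportions cannot establish this, because p97 inhibition appears to stall all phases together.

Companion wells will receive 10 µM EdU for 25 minutes before dosing. We will fix a baseline well, wash and dose the others, and fix them at three hours, six hours, and the time when vehicle cells complete replication in a pilot.

Progress will be the change from baseline in (mean DNA signal − G1 peak)/(G2 peak − G1 peak) among undivided labelled cells. We will also report the labelled fractions reaching 4N or returning to G1. A run is valid only if the vehicle cohort advances. Phospho-histone H3 will give mitotic fractions, and separate wells pulsed at six hours will give synthesis rates.

Excess G2 CDC45 will count as support for failed unloading if progress and synthesis match vehicle. Otherwise, we will report that stalled forks may contribute, even within matched DAPI groups, and seek confirmation by LRR1 depletion.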